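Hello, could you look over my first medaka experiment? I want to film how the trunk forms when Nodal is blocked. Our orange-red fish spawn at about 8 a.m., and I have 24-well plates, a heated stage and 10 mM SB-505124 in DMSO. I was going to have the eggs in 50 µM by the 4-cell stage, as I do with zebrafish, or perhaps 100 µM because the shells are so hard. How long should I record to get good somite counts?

Record until about 45 hours after fertilization, but the change that matters most is moving your treatment to the afternoon. Medaka that meet SB-505124 before they are blastulae fall to pieces, so your morning dose would probably cost you the clutch.

After collection, separate the eggs with forceps and plate them, shells on, in drug-free medium at 28 °C.

Between 2 and 4 p.m., pick out those at stages 10–11. Trust their appearance over the clock, leave out younger ones, and finish before gastrulation, or Nodal will have had its effect.

Use just 7.5 µM, which works despite the shell. Dilute 9 µL of your stock to 12 mL with medium, and prepare the same DMSO dilution for siblings. Do not wash it out.

From about 4 p.m., take a frame every five minutes. Yolk, oil droplets and filaments hide much until late segmentation, when you should find absent somites, a badly malformed central nervous system and, often, cyclopia.

This recipe has not been widely tested, so log disintegration apart from malformation. If survivors look too normal, raise the dose without starting any sooner.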